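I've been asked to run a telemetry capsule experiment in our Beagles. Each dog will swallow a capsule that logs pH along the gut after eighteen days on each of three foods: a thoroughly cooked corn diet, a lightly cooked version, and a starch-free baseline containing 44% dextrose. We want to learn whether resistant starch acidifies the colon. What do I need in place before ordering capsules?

The baseline worries me more than the instrument. Beagles get diarrhea on that much dextrose, eat less and lose weight, and their fecal pH runs high. The capsules might well show a similar gap, and I couldn't assign it to resistant starch while comparing sick dogs with healthy ones. Among versions of a corn recipe, fecal pH doesn't follow resistant starch content, and total short-chain fatty acids and microbiota hardly move over a fourfold range. Not every lab gets the same answer, so I need my own check of both baseline and starch.

I'll give three dogs the baseline for up to two weeks, comparing stool scores, fecal dry matter, intake and weight with their usual values. I want 3.5–4 on the five-point scale, where 1 is liquid. Repeated scores under 3, or falling intake and weight, end the pilot. Pregelatinized starch might work instead, but would have to pass the same test.

I'll assay the finished foods and draw conclusions only from those the dogs tolerate. The capsule order waits until a baseline passes.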